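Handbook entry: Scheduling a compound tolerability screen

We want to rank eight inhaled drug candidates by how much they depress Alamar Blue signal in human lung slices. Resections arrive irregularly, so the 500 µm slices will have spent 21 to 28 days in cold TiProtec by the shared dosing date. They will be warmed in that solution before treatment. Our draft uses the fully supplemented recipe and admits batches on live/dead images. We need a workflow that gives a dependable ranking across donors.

1. Bank the tissue without deferoxamine or LK 614. These iron chelators can leave only half the chelator-free activity at three weeks and a fifth at four. That shrinks the signal available for ranking drugs and can make storage age look like donor variation.
2. Record each donor's baseline after an overnight rest, because recovery needs a fresh reference.
3. Pilot both recipes on randomized punches from the same slices, through day 28. Support for omission is limited, and the recipes still look alike at day 14.
4. Admit batches on metabolism, since live/dead images can pass badly weakened tissue. Rewarm for three hours at 37 °C, then assay triplicates with Alamar Blue for two hours. Percent recovery is 100 × (stored − blank) / (baseline − blank).
5. Rank compounds against vehicle controls matched for donor and storage age, so that storage losses are not scored as toxicity.
6. If possible, split dosing into sessions within two weeks of slicing. Even without chelators, expect about half the activity to be gone by four weeks.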